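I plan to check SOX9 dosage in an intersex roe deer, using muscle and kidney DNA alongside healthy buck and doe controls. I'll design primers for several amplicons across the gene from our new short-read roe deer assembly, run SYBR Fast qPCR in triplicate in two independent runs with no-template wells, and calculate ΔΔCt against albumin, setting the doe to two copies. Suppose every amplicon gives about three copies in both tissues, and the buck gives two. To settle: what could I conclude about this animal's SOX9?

ΔΔCt measures how much target there is per albumin copy, relative to the same ratio in the doe. Three copies therefore means a 1.5-fold excess, or a shift of about 0.58 cycles, which replicate runs can resolve if amplification efficiencies are well matched.

SYBR reports anything the primers amplify, and a short-read assembly could miss a SOX9 pseudogene. Could that supply the extra copy? A pseudogene common to roe deer would also be in the controls and would be absorbed into the calibration. It would actually shrink a real gain, since five templates against four would read as 2.5 copies. To create a false three, it would have to be an additional copy in this animal relative to both controls, and amplify about as well as SOX9 with every primer pair. That is a remote explanation for a uniform gain across the gene, especially as a processed pseudogene would lack introns.

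I could conclude that this deer carries about three copies of the SOX9 region covered by the amplicons, most simply a duplication on one chromosome. Agreement between muscle and kidney supports a constitutional gain, and the buck's two copies show that the assay reads a normal animal correctly. Extra SOX9 can drive testis development without SRY, so this is a credible candidate cause of the intersex phenotype, although copy number does not give the extra copy's position or expression.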